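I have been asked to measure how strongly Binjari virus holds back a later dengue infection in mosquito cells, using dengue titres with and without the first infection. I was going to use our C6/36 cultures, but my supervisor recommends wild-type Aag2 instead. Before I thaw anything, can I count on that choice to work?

What would happen if I kept C6/36? Those cells lack working RNA interference, and about four days of acute Binjari infection would leave them less than half as viable as uninfected cells. A second flavivirus barely grows in such cultures. I would have an impressive number, probably owed partly to injury, and matching cell counts would not rescue it.

Does wild-type Aag2 avoid that severe damage? Yes. At a multiplicity of infection of 1, with challenge three days later, the cells look normal and lose only about a quarter of their viability. That is no promise of a strong block. I should expect milder flavivirus suppression, sometimes none, and accept either as my answer.

I need a stock cleared of resident viruses, since most Aag2 cultures already harbour an insect-specific flavivirus. I will also include Binjari-only and uninfected wells in triplicate, for microscopy and MTT viability readings when I challenge and when I harvest.

So I will thaw cleared Aag2, use that dose and timing, and report the change in dengue titre alongside viability.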